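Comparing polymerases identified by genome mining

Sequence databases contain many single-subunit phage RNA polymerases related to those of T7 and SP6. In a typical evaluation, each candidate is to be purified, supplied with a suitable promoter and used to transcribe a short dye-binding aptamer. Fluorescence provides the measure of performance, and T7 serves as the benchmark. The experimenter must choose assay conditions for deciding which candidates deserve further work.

Unless the intended process dictates the pH, assay each candidate at both 6.5 and 7.5, using a buffer that holds those values. Some of these enzymes yield approximately two to six times more fluorescence at 6.5 than at the 7.5 customary for T7. Because the increase largely disappears by pH 7, neither standard buffer nor a titration ending at neutrality reveals the peak.

Shortlist on the higher of the two signals. Extra fluorescence need not mean extra product, so transcribe the intended RNA at both values before production. Compare equal reaction volumes on a denaturing gel and adopt the condition giving more full-length transcript.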